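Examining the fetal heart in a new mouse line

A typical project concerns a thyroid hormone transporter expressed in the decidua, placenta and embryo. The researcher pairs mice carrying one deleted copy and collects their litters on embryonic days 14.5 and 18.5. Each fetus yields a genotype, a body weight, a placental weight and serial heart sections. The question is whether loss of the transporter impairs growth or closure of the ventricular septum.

It is tempting to take the wild types in these litters as normal. However, they develop in a mutant mother beside mutant placentas, and may be affected too. Whatever the litter shares is invisible in a comparison of siblings.

For each collection age, run simultaneous matings between wild types of the same colony, age and parity. This gives four groups: the three intercross genotypes and the offspring of wild-type parents. Calculate two differences and their sum.

Genotype effect = null − intercross wild type.

Shared effect = intercross wild type − offspring of wild-type parents.

Total effect = genotype effect + shared effect.

Estimate these at each age from a model containing cross, genotype, sex, litter size and a random litter term. Replication between crosses depends on the number of dams. Read all hearts blind, relate open septa to body weight, and use the later age to distinguish delay from lasting malformation.

Support for this design rests on Dio3 in a single strain. Measure the shared effect in each new line, and rely on littermates alone only when its confidence interval lies tightly around zero.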